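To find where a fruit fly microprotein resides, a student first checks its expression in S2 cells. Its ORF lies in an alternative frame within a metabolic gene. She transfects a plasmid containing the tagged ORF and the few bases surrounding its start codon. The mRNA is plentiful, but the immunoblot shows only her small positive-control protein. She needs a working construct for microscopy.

**1. Why might this compact construct fail even if the protein is stable?**

Start recognition can depend on sequence far beyond the Kozak motif. Without it, ribosomes may scan past the intended AUG. Restoring native upstream sequence can therefore raise output even while adding competing AUGs. The evidence comes from a single human gene, so she must test whether this holds in flies.

**2. What should she build and measure?**

She should compare her original insert, one extended to the native transcript's 5′ end, and an extended version with upstream AUGs mutated, all sharing the same 3′ sequence. More protein at similar mRNA levels indicates a leader effect. The AUG-free version is the likeliest choice for imaging, provided that mutating the microprotein's own start abolishes its band.

**3. Could she choose the construct by cell-free translation?**

No, because an extract may favor the very construct that fails in cells. A long leader's benefit can be clear from DNA, diminish with transfected mRNA, and reverse in vitro. She should choose by transfecting plasmids into S2 cells.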